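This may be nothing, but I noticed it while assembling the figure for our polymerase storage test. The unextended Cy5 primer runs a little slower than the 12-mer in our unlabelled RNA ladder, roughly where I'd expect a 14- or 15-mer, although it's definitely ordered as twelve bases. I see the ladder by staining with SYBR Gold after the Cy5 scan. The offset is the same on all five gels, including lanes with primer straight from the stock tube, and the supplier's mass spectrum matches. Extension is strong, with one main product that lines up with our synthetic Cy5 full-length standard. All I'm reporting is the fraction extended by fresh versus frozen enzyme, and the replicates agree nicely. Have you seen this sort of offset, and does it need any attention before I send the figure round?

That offset is normal, and you can send the figure round. Cy5 and its linker add bulk and alter the charge, so a short labelled RNA commonly runs a few nucleotides slower than its unlabelled equivalent. The matching mass spectrum and identical stock lanes confirm the primer is fine, and your product lines up with the right comparison, the Cy5 full-length standard. The fraction extended is unaffected.

Label the bands using the primer and Cy5 standard. If the ladder stays in the figure, add this to the legend: "The Cy5 label slows migration relative to the unlabelled RNA ladder."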